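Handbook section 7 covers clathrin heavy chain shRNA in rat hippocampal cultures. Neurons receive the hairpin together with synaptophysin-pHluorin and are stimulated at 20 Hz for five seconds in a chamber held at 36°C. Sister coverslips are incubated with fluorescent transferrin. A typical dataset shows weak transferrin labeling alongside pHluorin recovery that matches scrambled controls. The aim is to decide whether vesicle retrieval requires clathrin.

1. Stain for clathrin and divide background-subtracted somatic intensity by that of untransfected neighbors. Blocked transferrin uptake cannot establish sufficient knockdown, because retrieval stays nearly normal with a quarter remaining.
2. Sample daily from about 70% loss to at least 90%, because retrieval collapses with around an eighth left, even when warm.
3. Plot transferrin uptake and normalized initial pHluorin decay slope against residual clathrin, since they fail at different levels. If retrieval holds, claim only tolerance of that depletion.
4. Check these thresholds in your own cultures, because results between labs are mixed.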